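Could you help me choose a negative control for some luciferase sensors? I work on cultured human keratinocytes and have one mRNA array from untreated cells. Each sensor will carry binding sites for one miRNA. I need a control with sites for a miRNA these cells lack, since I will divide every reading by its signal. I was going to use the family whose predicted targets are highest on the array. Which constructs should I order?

Choose that control by measuring miRNAs directly. Within one array, families with raised targets are not detectably scarcer than families with unshifted targets. Raised sets tend to carry long, GC-poor 3′UTRs and may be high for reasons unrelated to the miRNA. If your chosen miRNA turns out to be active, it will dim the control and make you underestimate repression in every other sensor.

The array can suggest which miRNAs are abundant, so use it this way.

1. Retain genes called present, or those above the median signal if you have no calls. Assign conserved TargetScan targets to seed families, and keep families with more than 50 expressed targets.

2. Against all expressed predicted targets, test each family for lower log expression with one-sided Wilcoxon and Welch tests. Also divide its target count below the background median by its count above.

3. Shortlist families favoured by at least two methods, using p < 0.1 and a comparable number of leading ratios. These are tentative choices for sensors that should be repressed.

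4. Pool all remaining families as possible controls, giving raised sets no preference. Some may still be abundant or repress only translation, which your luciferase would register and the array would miss.

5. Repeat the screen with random target sets and an independent keratinocyte profile. Check 3′UTR length and GC content in the lowered, unshifted and raised groups.

6. Measure candidates by RT-PCR, covering every family member. Compare each shifted group with the unshifted group separately, because the lowered group alone could create an overall correlation.

7. Order controls for two or three families that are undetectable or nearly so, along with your shortlisted sensors. A matching inhibitor should leave a good control unchanged relative to a scrambled inhibitor. For an active family, it should brighten the sensor and selectively remove the target signature.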